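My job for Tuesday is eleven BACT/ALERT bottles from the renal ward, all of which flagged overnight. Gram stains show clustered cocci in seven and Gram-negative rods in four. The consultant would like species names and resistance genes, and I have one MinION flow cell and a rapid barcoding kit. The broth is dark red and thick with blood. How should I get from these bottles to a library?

My instinct is to remove the blood cells, but incubation has already made the DNA mostly bacterial. With a human fraction h a little over a third, perfect depletion gives me 1/(1−h), or about 1.6 times the useful data. It may also leave impurities that ruin my only flow cell.

I will therefore put 1–1.5 mL of untreated broth straight into the BiOstic Bacteremia kit, which removes inhibitors. Any extract with A260/230 below 2.2 gets a 1.8× AMPure XP cleanup and stays out of the pool unless it then passes. I can discard human reads in software.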